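A preparative treatment can remove passengers that nobody meant to remove, and weakly attached ones go first. I met this while reading about mitochondrial import. Proteins made in cell extract are precipitated and unfolded in urea to help them enter mitochondria. Yet those with strong targeting sequences can then enter less well, probably because helpers picked up from the extract have been lost. The treated material gives a poor account of what the original carried.

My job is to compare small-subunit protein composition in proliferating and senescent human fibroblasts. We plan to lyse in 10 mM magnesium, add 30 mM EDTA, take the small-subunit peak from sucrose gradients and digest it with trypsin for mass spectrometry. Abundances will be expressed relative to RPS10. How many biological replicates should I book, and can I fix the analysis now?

EDTA corresponds to the urea step, and detachable ribosomal proteins to the helpers. It separates subunits by withdrawing magnesium, which also relaxes the rRNA that proteins grip. My peak would understate their presence in cells, and replicates would only repeat that bias.

The analogy can't tell me which proteins go. The specific observation, from limited blotting of one human line, is that 30 mM EDTA leaves essentially no RPS10 on the small subunit. It appears at the top of the gradient, and RPLP0 partly leaves the large subunit too. I could be dividing every abundance by background.

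So the booking waits for a pilot of matched untreated and treated lysates. I'll keep all fractions, locate subunits separately in each by 18S and 28S rRNA, and blot across both gradients. RPS10 is out as the denominator after EDTA, and any replacement must follow 18S. For native composition, I'll use subunits kept in magnesium and estimate replicate numbers from their variability.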